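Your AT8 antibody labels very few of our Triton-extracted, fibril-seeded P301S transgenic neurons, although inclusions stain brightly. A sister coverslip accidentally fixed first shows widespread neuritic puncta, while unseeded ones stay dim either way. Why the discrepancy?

Most likely, Triton is removing a real pool of phosphorylated tau before you fix it. Extraction leaves large, insoluble inclusions but washes out soluble tau and small or loosely anchored assemblies, whereas fixing first retains them. Bright inclusions show that the antibody is working, and dim unseeded controls suggest the puncta depend on seeding. Your accidental coverslip may therefore be the fuller picture, although this pattern doesn't appear in every culture system, so repeat it in independent preps.

These are the explanations I'd consider, in order:

1. The puncta are detergent-sensitive tau, possibly early assemblies. Process seeded and unseeded sisters both ways, with identical imaging settings. For fixing first, use 4% PFA for 15 minutes, then 0.1% Triton for 5 to 10 minutes. Blot the extraction buffer for AT8 and total tau too, keeping it cold with phosphatase inhibitors. Extra AT8 signal in the seeded extract would show where your staining went.
2. Extraction is stripping the neurites themselves. Check MAP2 and neurofilament staining under both protocols. If processes are missing, shorten the extraction or lower the Triton concentration. The same stains will show whether the puncta are really beads on degenerating neurites.
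3. You are seeing the added fibrils. This is unlikely with unphosphorylated recombinant tau, since AT8 requires phosphorylation at Ser202 and Thr205, but plausible with brain-derived seeds. Seeded wild-type neurons, or a coverslip fixed shortly after seeding, will reveal that contribution.

AT8 alone cannot establish that the puncta are oligomers. Co-staining with MC1 would support misfolding, and a native blot or biosensor seeding assay on the soluble fraction would test for assemblies. If imaging remains ambiguous, compare Triton-soluble and insoluble fractions by western blot.

For future experiments, keep both protocols and report them separately, using fixed-first staining for overall AT8 burden and extracted staining for insoluble inclusions. Quantify puncta per neurite length as well as positive somata, and avoid calling extraction-negative neurons unaffected, since your current counts may miss many responding cells. If the pattern repeats, score fixed-first neurons as inclusion-bearing, early pathology (diffuse or punctate signal only) or apparently unaffected, using the 95th to 99th percentile of unseeded transgenics as a starting threshold. Before using negative neighbours as functional controls, check that they behave like unseeded transgenics.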